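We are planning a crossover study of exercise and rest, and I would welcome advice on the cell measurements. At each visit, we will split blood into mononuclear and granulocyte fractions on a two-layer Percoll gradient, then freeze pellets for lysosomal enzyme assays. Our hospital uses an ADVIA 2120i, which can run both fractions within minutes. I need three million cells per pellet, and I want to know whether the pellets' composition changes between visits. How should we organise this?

Neutrophils release myeloperoxidase during density separation, even when handled gently. Your 2120i, like the ADVIA 120, classifies cells by peroxidase staining, so depleted neutrophils can land among the monocytes. A clean granulocyte fraction may look contaminated, and a difference in handling could pass for an effect of exercise. The baso channel measures nuclear features and remains usable.

1. At each visit, run a count and differential on untouched blood. Record these as the participant's values. They cannot describe the separated fractions.
2. Separate the cells gently, with matched timing and as few spins as possible.
3. Measure each suspension's total in the baso channel. Divide three million by that concentration to get the aliquot volume. Ignore the automated differential even when no flag appears.
4. Determine each suspension's composition independently of peroxidase. This is the essential step. Use flow cytometry with lineage markers to detect small monocyte changes. A stained cytospin suits a broad purity check, but a 400-cell count estimates a 6% share only to about ±2.3 percentage points.
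5. Multiply each proportion by three million and record the method. Compare visits using these numbers.
6. Inspect the plots against those from whole blood. Degranulation moves the neutrophil cloud left in the peroxidase plot without moving the baso clusters. The baso polymorphonuclear share should approximate neutrophils plus eosinophils from step 4, although that channel cannot tell lymphocytes from monocytes.
7. Normalise enzyme activity to leukocyte number and interpret it with the composition, since monocytes and granulocytes have more activity than lymphocytes. Some lysosomal enzyme will also have been lost during separation.

The supporting evidence is from one laboratory and provides no misclassification rate, so do not apply a fixed correction. Compare your first printouts with the flow results to see how your own instrument behaves.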